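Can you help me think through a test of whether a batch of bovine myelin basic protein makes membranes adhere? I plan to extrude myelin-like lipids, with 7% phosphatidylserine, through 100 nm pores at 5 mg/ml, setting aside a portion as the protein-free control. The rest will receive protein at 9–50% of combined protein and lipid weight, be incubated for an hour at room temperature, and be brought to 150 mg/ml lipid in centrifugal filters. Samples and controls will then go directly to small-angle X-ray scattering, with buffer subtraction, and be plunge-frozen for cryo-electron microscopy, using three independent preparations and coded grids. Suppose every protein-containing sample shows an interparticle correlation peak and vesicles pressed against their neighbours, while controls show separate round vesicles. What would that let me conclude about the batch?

Let's follow the lipid from the extruder. We split it at 5 mg/ml, and the control stays there. Only the protein-containing portion enters the filters, where buffer leaves and the vesicles become thirty times more concentrated. We are therefore changing both protein and crowding.

How crowded does it get? At 150 mg/ml, lipid occupies about 15% of the volume, but each vesicle also encloses water. A bilayer 4–5 nm thick makes up roughly a quarter of a 100 nm vesicle, so the vesicles fill roughly 60% of the sample, close to random close packing. The control sits near 2%. Even if we lost a third of the lipid on the filter, we would still be near 40%.

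That is enough to produce a correlation peak without any attraction, and buffer subtraction won't remove it. On the grid, blotting confines those packed vesicles in a thin film, where they can press against each other. Inactive protein could thus give both observations in all three preparations. Cationic myelin basic protein may well bridge these anionic membranes, but we would need to separate that from packing.

We couldn't conclude from this result that the batch causes adhesion. We should take protein-free vesicles through the same filters to the same measured lipid concentration, and also compare both at 5 mg/ml or below, without concentrating. Dose-dependent clustering by light scattering or turbidity, together with flattened contacts at a narrow, uniform gap in dilute cryo-EM samples, would show that the batch is active if the matched controls stay separate.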